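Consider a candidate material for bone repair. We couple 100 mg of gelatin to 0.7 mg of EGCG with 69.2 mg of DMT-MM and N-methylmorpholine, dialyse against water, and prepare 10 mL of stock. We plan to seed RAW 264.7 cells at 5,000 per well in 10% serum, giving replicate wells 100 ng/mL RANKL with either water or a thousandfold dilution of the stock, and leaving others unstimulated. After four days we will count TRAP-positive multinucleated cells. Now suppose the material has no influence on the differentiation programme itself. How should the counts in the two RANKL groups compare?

With differentiation unaffected, we could still count fewer osteoclasts if the preparation killed precursors or slowed their growth, so we work out what reaches the cells. The stock contains at most 10 mg/mL gelatin and 70 µg/mL EGCG. After dilution, we have 10 µg/mL gelatin and no more than 0.07 µg/mL EGCG, or about 0.15 µM. EGCG generally needs tens of micromolar to harm cultured cells, roughly a hundred times more, and the gelatin is a benign addition to several milligrams per millilitre of serum protein.

We also consider the coupling reagent. Even if all the DMT-MM were carried over, it would reach only about 25 µM in the wells. In practice it reacts or hydrolyses, and dialysis removes most of it along with its small by-products and the N-methylmorpholine, leaving traces. We therefore have no plausible source of appreciable toxicity.

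We expect both RANKL groups to give about the same number of TRAP-positive multinucleated cells, within well-to-well variation, while the unstimulated wells show few or none.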